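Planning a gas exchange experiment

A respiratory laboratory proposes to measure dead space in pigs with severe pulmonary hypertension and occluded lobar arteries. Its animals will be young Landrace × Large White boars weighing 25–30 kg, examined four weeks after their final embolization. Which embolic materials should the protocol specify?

One material suffices. Long silk suture maintains large-artery obstruction in such boars, with mean pulmonary pressure of about 50 mmHg at four weeks, so mixtures add needless complexity.

Embolize the left, right and left lungs a week apart, excluding the right cranial lobe. On each occasion, flush in roughly 15–30 strands, one after another. Finish when mean pressure passes that week's limit (40, 45, then 50 mmHg), or earlier upon reduced cardiac output, complete occlusion or a systemic mean below 60 mmHg. Specify size 0 silk, cut to 15 cm, as the sole embolic material.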